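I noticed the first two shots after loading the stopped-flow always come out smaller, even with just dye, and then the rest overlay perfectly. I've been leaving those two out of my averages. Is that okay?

Yes, that's fine, and it's standard practice. The tubing between the drive syringes and the mixer still holds buffer or old solution after loading, so the first shots are diluted until fresh reagent has displaced it. Seeing the same thing with dye alone, followed by perfect overlays, is just what you'd expect.

A few habits keep it consistent:

- Make it a fixed rule to discard the first two shots after every load, and say so in your methods.
- Recheck the number if you change the shot volume or tubing, since smaller shots take more pushes to clear the same volume.
- Include those two shots when working out how much sample to prepare.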